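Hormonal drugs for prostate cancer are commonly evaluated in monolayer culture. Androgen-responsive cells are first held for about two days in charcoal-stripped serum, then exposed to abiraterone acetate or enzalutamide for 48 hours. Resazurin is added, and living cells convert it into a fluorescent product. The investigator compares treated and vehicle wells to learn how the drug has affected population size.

Brightness depends on both the number of cells and their individual reducing activity. These drugs can increase the latter, so fluorescence may climb with dose while DNA and ATP remain constant or edge downward. Cell-free controls cannot expose this artefact. Population size should therefore be measured by DNA content or counting. To quantify the bias, divide fluorescence by DNA, each blank-subtracted and normalised to stripped-serum vehicle. A quotient reproducibly above one shows that the dye exaggerates cell number. Because the evidence comes from one laboratory, each new system requires this check.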